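Brown material can fill the gut of a tadpole that nobody has fed. Larvae in apparently clean water may swallow microbes or debris, so a researcher who attributes all their weight gain to yolk risks crediting it with mass that came from the surroundings.

Likewise, mouse marrow cells short of DNA methylation can regain some in culture without receiving a corrective gene, probably through their remaining DNMT3A enzyme. In both cases, a source that the experimenter never provided may contribute to the result.

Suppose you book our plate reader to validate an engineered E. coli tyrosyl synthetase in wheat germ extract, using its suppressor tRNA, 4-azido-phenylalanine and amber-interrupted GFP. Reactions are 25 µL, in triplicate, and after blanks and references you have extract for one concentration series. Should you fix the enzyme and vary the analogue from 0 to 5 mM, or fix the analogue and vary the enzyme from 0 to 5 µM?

Your enzyme is entering material that contains its functional relatives, and any work they do will be entered on its account. Wheat's synthetases correspond to the pond debris or the marrow's residual enzyme. If they load the analogue, the first series could give a handsome dose response even with an inactive preparation.

In tobacco BY-2 lysate, this analogue and tRNA produce reporter without engineered synthetase, probably through host enzymes. For wheat germ that is only a suspicion, which the second series tests. We recommend 0, 1, 2.5 and 5 µM enzyme at 5 mM analogue, reserving a few wells for an analogue-free control. Accept the enzyme only if it reproducibly raises fluorescence above the zero-enzyme wells. If every point approaches your amber-free reference, lower the analogue or tRNA and repeat, again including zero.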